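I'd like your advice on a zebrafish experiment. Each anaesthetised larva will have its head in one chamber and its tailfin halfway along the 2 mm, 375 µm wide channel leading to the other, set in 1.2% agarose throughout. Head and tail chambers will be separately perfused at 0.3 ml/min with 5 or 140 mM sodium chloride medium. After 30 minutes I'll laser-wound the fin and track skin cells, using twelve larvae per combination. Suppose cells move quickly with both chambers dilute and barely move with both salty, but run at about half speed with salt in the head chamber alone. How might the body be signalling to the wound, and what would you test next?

If a body-to-wound signal turned out to be illusory, I would look first at the salt concentration around the fin. Your all-dilute and all-salty controls contain no gradient, so they can't reveal mixing. Perfusion fixes the concentrations at the channel's ends, and agarose stops flow, but salt diffuses through the gel almost as it does through water.

With a diffusion coefficient of roughly 1.5 × 10⁻⁵ cm²/s, a 2 mm channel settles with a time constant of about five minutes. After 30 minutes there will be a nearly steady gradient, putting the midpoint at about 70 mM. The larva obstructs some of the channel, but even blocking half the cross-section on the head side would leave roughly 50 mM at the fin. That is ten times the intended concentration and could readily halve migration. Only a tight seal would prevent it, and agarose doesn't provide one.

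The likeliest explanation is therefore that the wound is responding to intermediate salt locally, with no signal from the body required. Check the reverse arrangement, with salt only in the tail chamber, which should also give intermediate speed. Then compare uniform baths of about 35, 70 and 100 mM, and measure sodium beside a mounted fin with an indicator. To test the body's role, move the fin into the perfused tail chamber with minimal agarose over it, and seal around the trunk. I would expect fast migration to return, and would pursue systemic signals only if slowing persists with the fin verified near 5 mM.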